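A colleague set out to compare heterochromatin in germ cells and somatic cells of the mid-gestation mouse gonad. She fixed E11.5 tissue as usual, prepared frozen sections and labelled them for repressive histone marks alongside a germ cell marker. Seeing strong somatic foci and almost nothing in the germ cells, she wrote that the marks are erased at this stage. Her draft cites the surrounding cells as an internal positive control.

At E11.5, detection of pericentric H3K9me3 and H4K20me3 depends on fixation much more in germ cells than in their neighbours. A routine section can show perfect somatic staining and empty-looking germ cells that still carry both marks. Her control shows only that the antibodies work in somatic nuclei.

The remedy is more fixation, although a weak signal usually tempts people to use less or to add antigen retrieval. She should wash fresh cryosections in PBS, post-fix them on the slide in 4% paraformaldehyde for 30 minutes at 37 °C, rinse, block and stain. A companion slide given ten minutes at room temperature, which is too little, will reveal how much her result depends on this step. That check matters because the support from sections is qualitative and the mechanism is unproven.

She should then measure both cell types in drying-down nuclear spreads from fresh gonads, using the same imaging settings. The word "erased" is justified only if both preparations support it. She should expect somewhat reduced H3K9me3 and clearly reduced but detectable H4K20me3.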